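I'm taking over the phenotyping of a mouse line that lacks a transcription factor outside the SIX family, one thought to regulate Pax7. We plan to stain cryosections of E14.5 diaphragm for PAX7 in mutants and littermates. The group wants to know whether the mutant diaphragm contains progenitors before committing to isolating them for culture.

A blank mutant section could cancel the culture work, so I need to know what it would mean. Good littermate staining shows only that the protocol works on littermates. In E14.5 Six1/2/4/5 quadruple knockouts, briefly fixed with skin on, citrate retrieval can miss PAX7+ cells that cold acetone reveals. Even there the evidence is slight, and whether it carries over to mutants of other Pax7 regulators is unknown.

Less PAX7 per cell might be the cause, which could apply to my line. An effect of the skin on preservation or access is also possible. I won't assume that I have the problem, but a few spare sections will let me check.

1. I'll dissect both genotypes the same way, including skin removal, and fix them for 15 minutes at room temperature in 4% paraformaldehyde.
2. I'll cut adjacent 10–12 µm cryosections for three treatments. The first is citrate at pH 6, held at 95°C for 15 minutes and cooled for 20. The second is acetone at −20°C for 10 minutes, with 10 minutes of drying in air. The third combines them.
3. I'll block in 0.5% Triton plus 5% horse serum and stain everything together, with no-primary controls for each treatment.
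4. I'll look for mutant nuclei that appear with acetone but are missing from both citrate-only and no-primary sections. This is the comparison that matters most.
5. If everything is blank, I'll stain for an independent progenitor marker. Pax7 RNA could drop along with the protein, and a lineage reporter would also mark differentiated descendants, so neither would be enough alone.

If an acetone treatment finds additional cells, I'll adopt it for both genotypes before counting. If it finds nothing extra, citrate is right for this line. I'll advise that the diaphragm lacks progenitors only if all three treatments and the independent marker agree.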